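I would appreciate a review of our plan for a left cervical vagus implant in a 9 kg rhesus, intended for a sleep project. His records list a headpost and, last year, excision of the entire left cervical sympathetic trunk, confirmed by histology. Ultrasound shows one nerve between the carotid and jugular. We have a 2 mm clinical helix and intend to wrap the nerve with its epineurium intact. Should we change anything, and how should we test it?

A hasty review would call that single nerve a fused pair and have you open it, risking fascicles for no benefit. That concern applies when a macaque's sympathetic trunk lies against the vagus or merges with it, allowing one cuff to drive both. Your animal's trunk has been removed on that side, so keep the epineurium intact and proceed as planned.

1. Open the carotid sheath, taking care around any old scar. Identify the vagus and mobilize about 3 cm bluntly, supporting it with vessel loops.

2. Wind on the two contacts, followed by the anchor. Your helix is an appropriate size for his weight.

3. Measure impedance at 1 kHz. A reading around 2.4 ± 1 kΩ supports a sound electrical connection.

4. Have him breathing on his own under propofol, and record at least 30 seconds of baseline respiration and heart rate.

5. Stimulate at 30 Hz with biphasic pulses of 100 µs per phase. Keep each train on for 30 seconds, since breathing takes about half that time to begin slowing, and then rest for at least 30 seconds.

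6. Begin at 0.2 mA and step upward, repeating trains. Compute 100 × (rate − baseline) / baseline for each. Close once respiratory rate reliably drops by more than 20%, which usually takes 0.8–1.2 mA. A nearly unchanged pulse is expected and is no reason to add current.

7. From about two weeks, test him awake with 10-second trains and nasal capnography. Watch for expired carbon dioxide to dip at roughly 0.5–1 mA, which is more dependable than breathing rate. Stop if he shows discomfort.

These ranges rest on few animals, so let his own repeated responses set the dose. In your report, avoid claiming purely vagal activation, since these checks do not identify every fiber being stimulated.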